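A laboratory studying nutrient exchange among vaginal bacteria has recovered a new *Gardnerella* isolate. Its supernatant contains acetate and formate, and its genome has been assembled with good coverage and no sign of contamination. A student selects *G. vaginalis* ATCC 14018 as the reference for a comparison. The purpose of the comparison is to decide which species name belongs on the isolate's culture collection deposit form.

**1. When would this reference be a poor choice?**

It would mislead if it had to represent the species' fermentation. ATCC 14018 has a premature stop codon in its pyruvate formate-lyase gene and makes no detectable formate. UPII 315-A and other *Gardnerella* release formate, which another vaginal anaerobe can use. For metabolic work, intact genes and measured secretion in the chosen strain come before type status.

**2. Does that concern affect the student's comparison?**

It does not, because the task is to assign a name. Species names are anchored to type strains, and ATCC 14018 is the type strain of *G. vaginalis*. Its secretions play no part in a whole-genome comparison, and one stop codon has a negligible effect on overall similarity.

**3. What should the student do?**

The student should keep ATCC 14018 and calculate average nucleotide identity as usual. A value above roughly 95–96%, with much of the genome aligned, supports the name *G. vaginalis*. A lower or borderline value calls for comparison with the other *Gardnerella* type strains.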